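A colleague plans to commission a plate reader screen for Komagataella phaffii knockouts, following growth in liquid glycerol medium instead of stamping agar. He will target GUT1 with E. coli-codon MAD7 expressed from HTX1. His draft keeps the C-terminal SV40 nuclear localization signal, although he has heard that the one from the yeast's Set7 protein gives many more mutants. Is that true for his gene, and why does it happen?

Yes. E. coli-codon MAD7, like the human-codon form, disrupts GUT1 far more often with Set7 than with SV40, and reading growth in liquid won't change which clones are edited. The reason remains a puzzle: perhaps Set7 admits only as much nuclease to the nucleus as cells can stand, or perhaps SV40 is obscured on MAD7 or weakens it. The advantage does depend on the gene, and host-optimized MAD7 can fail with Set7, so any recoding calls for another activity check. He should revise the draft to use one C-terminal Set7 signal, preferably on human-codon MAD7.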